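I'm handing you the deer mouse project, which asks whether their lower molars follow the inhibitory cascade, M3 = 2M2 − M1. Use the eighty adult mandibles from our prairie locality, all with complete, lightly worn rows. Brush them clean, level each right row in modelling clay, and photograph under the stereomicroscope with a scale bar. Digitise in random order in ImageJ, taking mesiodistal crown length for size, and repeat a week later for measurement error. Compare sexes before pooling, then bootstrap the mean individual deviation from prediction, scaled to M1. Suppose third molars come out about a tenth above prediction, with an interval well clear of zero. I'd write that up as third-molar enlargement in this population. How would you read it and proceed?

An excess of a tenth would be hard to blame on sloppy measurement. Light wear and levelled rows limit distortion, repeat digitising estimates tracing error, and sex differences are checked. Scaling to M1 also avoids dividing by a small, noisy prediction. I would expect the deviation to be repeatable.

What those checks cannot tell me is whether length is the right quantity for the equation. The cascade is formulated for occlusal area, and length is a reasonable substitute only if the teeth have similar shapes. In deer mice they do not. The first molar is elongated by its anteroconid, the second is squarer, and the third tapers. Length therefore overstates M1 relative to M2, and because M1 is subtracted, the predicted M3 comes out too small.

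I can check whether that matters with rough, purely illustrative numbers. Lengths of 1.50, 1.15 and 0.88 mm give a predicted third molar of 0.80 mm, so the observed tooth is a tenth too long. Now I give those teeth widths of 0.95, 0.95 and 0.86 mm. Their rectangular areas are about 1.43, 1.09 and 0.76 square millimetres, which fit the cascade almost exactly. A narrower third molar would actually fall below prediction. Ordinary shape differences could thus create the whole result or reverse its sign, and bootstrapping would only put a tight interval around that bias.

I would read the result as a departure in length proportions, with a substantial risk that enlargement is the wrong explanation. My one change is to outline crown areas on the existing photographs and rerun the same analysis before writing. I am confident that length alone cannot settle this, though I cannot say whether an excess will remain in area.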